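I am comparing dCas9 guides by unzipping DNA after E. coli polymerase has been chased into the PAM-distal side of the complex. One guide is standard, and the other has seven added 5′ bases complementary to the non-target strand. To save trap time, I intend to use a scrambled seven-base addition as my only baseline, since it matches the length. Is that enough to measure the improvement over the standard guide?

Keep the standard guide too, because the scrambled baseline will probably exaggerate your improvement. An unpaired tail weakens the block, apparently by helping the RNA separate as polymerase rezips the DNA. Your complementary addition should strengthen it by pairing with the displaced strand and bridging the bubble. Evidence for the tail effect is thin, and running all three checks it.

Collect at least 100 collisions per guide across chambers, more if a pilot shows small gaps, with chase time and GreB fixed.

Measure initial fractions with both proteins (B), polymerase alone (A), dCas9 alone (C) and neither (N), plus spontaneous loss of polymerase (r) and each dCas9 complex (d). After chasing, U is the fraction with polymerase over 60 base pairs upstream of the target, and F is the fraction bare or with polymerase downstream.

With c = 1 − U/[(A + B)(1 − r)] and q = c(1 − r) + r, read-through is (F − N − Bqd − Aq − Cd)/[Bc(1 − r)(1 − d)].

Report the improvement against the standard guide, and confirm it by bulk run-off.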